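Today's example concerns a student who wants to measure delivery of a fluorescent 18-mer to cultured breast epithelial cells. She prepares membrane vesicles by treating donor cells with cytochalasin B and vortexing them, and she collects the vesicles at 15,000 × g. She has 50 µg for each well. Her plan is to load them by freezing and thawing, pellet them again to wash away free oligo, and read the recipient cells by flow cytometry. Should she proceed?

Recall when washing gets us into trouble. Small preps of natural extracellular vesicles, around 15 µg, can lose nearly all their oligo signal in one ultracentrifugation after loading. For those, unless recovery is known to be good, we apply the whole mixture and compare it with an equal concentration of free oligo.

Now look at how her vesicles were made. They were induced with cytochalasin B, and they pellet at 15,000 × g. She needs no ultracentrifuge, and vesicles of this kind can be washed at that modest speed. She should go ahead as planned.

First, she mixes 50 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM. She freezes the mixture in liquid nitrogen, keeps it at −80 °C for 10 minutes, thaws it at 25 °C, and shakes it at 700 rpm for 10 minutes, for three cycles in all.

Next, she dilutes it in buffer, spins at 15,000 × g for 30 minutes, removes the supernatant, and resuspends the pellet. The wash takes away the free oligo, so she can also estimate the loaded dose by reading a parallel sample against oligo standards. She should expect only a small share to stay with the vesicles, on the order of one percent or less. That figure has limited support, which is a good reason to measure her own.

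Then she adds the washed vesicles to about 100,000 cells in a final 250 µL of medium with vesicle-depleted serum. Alongside them she sets up untreated cells, a lipofection positive control, and free oligo at the dose the washed vesicles carry. After 4 hours, she washes the cells and records both fluorescence intensity and the percentage that are positive.

Finally, she compares the vesicle wells with those controls. Brighter cells indicate vesicle-dependent signal, although they do not demonstrate delivery to the cytosol. Some oligo may also sit on the vesicle surface, and a nuclease treatment would tell her how much is protected.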